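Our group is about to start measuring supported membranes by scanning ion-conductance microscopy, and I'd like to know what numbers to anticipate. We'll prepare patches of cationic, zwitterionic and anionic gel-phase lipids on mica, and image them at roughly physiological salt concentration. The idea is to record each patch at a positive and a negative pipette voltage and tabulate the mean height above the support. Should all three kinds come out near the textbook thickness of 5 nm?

No. With scans at +100 and −100 mV, expect means near 9 nm for cationic DPTAP and zwitterionic DPPE, and near 3 nm for anionic DPPG, although each is roughly 5 nm thick. Those sizes apply in DC mode at a 99% setpoint and pH 7, with pipettes of about 15 nm inner radius, even in 150 mM NaCl.

Apparent height depends on bias because lipid and mica differ in charge. The mean probably fails because the pipette's standoff is greatest near zero charge and shrinks for either sign. Subtracting the images shows charge contrast, but gives no thickness either.

I would work as follows:

1. Choose an edge, ideally with a stacked layer nearby. Scan at +100, −100 and again +100 mV, pipette relative to bath, waiting 2–5 minutes after each switch.
2. Compare the steps. A reversible change only at the mica step indicates the artifact. Failure to return suggests drift or sample change. Similar readings prove little, since both can be low.
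3. Take thickness from a step between layers of the same lipid wherever possible. Matching surfaces cancel the offset, and for DPTAP this step is independent of bias and agrees with atomic force microscopy (AFM).
4. For height above the mica itself, use AFM in the imaging buffer at about 100 pN to limit deformation. Compare with the expected molecular height, as charge can affect AFM too.
5. If the artifact appears and neither option is available, first try simulating the standoffs for your pipette and effective surface charges. Estimated thickness is then apparent height − (standoff over lipid − standoff over mica). Check it against a known thickness before relying on it.

Check first with other lipids, salts or substrates, or in hopping mode. For DPTAP, DPPE and DPPG on mica, tabulate the +100 mV height alone if a 1 nm error is acceptable, and otherwise use stacked steps or AFM.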